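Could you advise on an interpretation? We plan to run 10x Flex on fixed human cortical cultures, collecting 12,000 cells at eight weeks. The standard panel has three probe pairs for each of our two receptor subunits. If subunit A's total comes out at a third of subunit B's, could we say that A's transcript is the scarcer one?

Your inference treats two different sequences as equally recoverable. Methods often lose particular sequences systematically, making them look rare however much data you gather. Draft bacterial genomes, for example, can lack many transfer RNA genes because short reads cannot bridge the repeats that house them. The cells have the genes, and deeper sequencing doesn't restore them.

Your mechanism would differ, but A could suffer a similarly selective loss at the probe step. One effective probe for A and three comparable ones for B would generate your ratio from equal amounts of RNA, and you would report a shortage that doesn't exist.

Flex probes against the same gene can differ more than a hundredfold, for reasons still unresolved, and one may carry nearly its whole count. On thin evidence, expect around 30% of probes to fall below a fifth of their gene's best. Take the raw probe matrix, restrict it to real cells, and inspect all six means, including zeros. Consider removing probes under that threshold and dividing each gene's remaining counts by the number retained. Improved accuracy isn't guaranteed, so compare with the sums, and don't call A scarcer if its deficit disappears.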